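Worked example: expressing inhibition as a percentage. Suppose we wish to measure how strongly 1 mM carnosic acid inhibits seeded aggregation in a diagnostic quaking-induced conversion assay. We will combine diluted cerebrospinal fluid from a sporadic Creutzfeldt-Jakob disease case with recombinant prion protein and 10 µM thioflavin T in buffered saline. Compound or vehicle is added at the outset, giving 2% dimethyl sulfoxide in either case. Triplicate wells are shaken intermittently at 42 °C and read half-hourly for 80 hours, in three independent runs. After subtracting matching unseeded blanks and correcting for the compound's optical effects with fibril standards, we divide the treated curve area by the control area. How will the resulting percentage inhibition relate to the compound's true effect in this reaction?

The percentage will be a fair estimate of how much 1 mM carnosic acid suppresses seeded aggregation under these conditions. It is calculated as 100 × (1 − treated area/control area), so a treated area one quarter of the control would mean 75% inhibition.

We might wonder about the dimethyl sulfoxide, since solvents can alter aggregation kinetics. However, both sets of wells contain the same 2%, so its effect is already part of the baseline. To mislead us, it would have to abolish the control signal, which would be obvious, or substantially change how the compound acts, which is unlikely at this low level. The unseeded blanks remove background fluorescence, and the fibril standards keep a dimmer thioflavin T signal from being mistaken for fewer fibrils.

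Because curve area reflects a longer lag, slower growth and a lower plateau, the figure expresses their combined effect over 80 hours. We average the triplicates, calculate one percentage for each run, and report the mean and spread of the three values.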